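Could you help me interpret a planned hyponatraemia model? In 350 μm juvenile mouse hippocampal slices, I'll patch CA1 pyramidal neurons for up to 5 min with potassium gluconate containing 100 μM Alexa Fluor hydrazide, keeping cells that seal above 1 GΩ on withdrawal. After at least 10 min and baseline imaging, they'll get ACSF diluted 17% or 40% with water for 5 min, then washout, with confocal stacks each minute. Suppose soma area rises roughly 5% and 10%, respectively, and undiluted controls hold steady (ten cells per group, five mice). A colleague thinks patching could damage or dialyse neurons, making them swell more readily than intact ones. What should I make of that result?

Let's imagine we conclude that intact neurons swell this much, and we turn out to be wrong. Which step could have fooled us? The undiluted controls cover drift, bleaching and spontaneous swelling after patching. But every cell was patched, so they can't reveal a change that appears only under osmotic load. Your colleague has picked the right place to look.

For that to explain the result, patching would have to turn a resistant cell into a responsive one. Lasting membrane damage is one route, but a gigaohm seal on withdrawal suggests clean closure. A substantially leaky neuron should also lose dye and take up sodium, chloride and water in normal ACSF, whereas ours hold steady.

Dialysis is the subtler route. Five minutes does exchange small solutes, so we may lose some taurine and introduce poorly permeant gluconate. However, a roughly isotonic internal solution adds little osmotic load, and any mismatch should largely settle before baseline. Larger proteins leave slowly, and the cytoskeleton mostly stays. We might blunt volume regulation, but intact cells would have to shed around 40% of their osmolytes within minutes to cancel the stronger challenge, which is implausible. Nor do we need damage to let water in, since it crosses membranes on this timescale without aquaporins.

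Now we can check the sizes. An ideal osmometer would gain about 20% and 67% in volume, or 13% and 41% in area if it expanded evenly. Our changes correspond to roughly 8% and 15% in volume. Ordinary osmosis supplies that comfortably, even allowing for slow exchange within the slice.

We should therefore read this as real, graded osmotic swelling, with patching unlikely to have caused or greatly exaggerated it. Report it as soma area, together with the washout course. Unpatched neurons with sparse GFP would answer your colleague directly, and we'd expect them to swell by about the same amount.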